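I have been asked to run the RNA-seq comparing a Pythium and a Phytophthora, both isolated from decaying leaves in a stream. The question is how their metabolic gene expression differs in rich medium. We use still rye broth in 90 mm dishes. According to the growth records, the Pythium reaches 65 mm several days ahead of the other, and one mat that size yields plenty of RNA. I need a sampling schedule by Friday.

The obvious move is to harvest both at 65 mm, checking that mass is rising and sugar remains. But both checks can pass after amino acids are gone. That diameter means (65/90)², or 52%, coverage, and half the amino acids can vanish by 20%. I will therefore let broth measurements decide. For each species, I will assay free amino acids in filtered, protein-free broth across colony sizes, dividing by my uninoculated reference. I want matching fractions of about half or more, probably near 40 mm. Every harvested dish gets assayed, and I can pool small mats.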